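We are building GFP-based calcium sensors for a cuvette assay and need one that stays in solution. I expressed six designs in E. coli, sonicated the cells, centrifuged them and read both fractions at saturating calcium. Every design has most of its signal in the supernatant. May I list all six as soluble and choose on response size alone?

Fluorescent proteins can shine while aggregated, and sonication can scatter those aggregates into the supernatant, so solubility remains undetermined. Rock fresh cells in B-PER mild detergent, 4 mL per gram, for 15 minutes without sonicating. Spin above 20,000 × g for 10 minutes and resuspend the pellet to the supernatant's volume. At saturating calcium, rank by background-subtracted fluorescence, supernatant/(supernatant + pellet). Labs' experience with ordinary fluorescent proteins is mixed, and sensors need their own validation, so lyse split cultures both ways alongside mEGFP. If mEGFP extracts fully either way, suspect any design that needs sonication.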